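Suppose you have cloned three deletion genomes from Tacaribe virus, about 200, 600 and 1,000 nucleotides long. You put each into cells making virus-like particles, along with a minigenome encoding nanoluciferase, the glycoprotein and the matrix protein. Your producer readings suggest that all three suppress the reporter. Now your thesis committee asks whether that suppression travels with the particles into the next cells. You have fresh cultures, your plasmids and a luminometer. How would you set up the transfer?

The usual move is to load the targets with nucleoprotein and polymerase plasmids, NP and L, for a stronger signal. Unfortunately, that can erase most of the difference you came to measure. Deletion genomes probably compete for scarce replication machinery, and you have just made it plentiful. Less minigenome may have been packaged, and the wells can still look alike.

So your main targets get no plasmids at all. That is the decision that matters most.

Start with the producers. Titrate the minigenome for a strong signal, keeping NP and L low enough that halving both clearly reduces it. Keep your minigenome near natural segment length, because a short one may miss inhibition by your two longer deletions.

At 72 hours, collect each supernatant and split it. Half goes onto untransfected cells, and half onto cells given NP and L. Read both 72 hours later. Within each set, divide the deletion-genome signal by its no-deletion control. If helpers are hiding inhibition, you will get less than one in untransfected cells and about one in the others.

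Are the untransfected cells bright enough? Their control should sit clearly above background from producers lacking L, and it should fall when you dilute the supernatant. If you really need helpers, scale them by well area, remembering that a 96-well plate offers about a twelfth as much per well as a 12-well plate. Then titrate them and redo the dilution test before believing any negative.

Finally, measure minigenome and deletion RNA in the particles. Dimmer targets could mean less delivery, continuing competition or both, and you need a further comparison at matched minigenome input to tell.

The evidence for masking is narrow, the mechanism is unproven, and lower helper doses are untested. Other viruses, or defective genomes that stimulate immunity, may behave differently. That is why you run both sets.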